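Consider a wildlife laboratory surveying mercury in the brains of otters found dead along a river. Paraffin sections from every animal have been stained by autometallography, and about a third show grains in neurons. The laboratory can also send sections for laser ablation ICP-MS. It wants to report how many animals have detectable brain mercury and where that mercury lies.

Unstained otters need mapping as much as stained ones do. The stain responds to extremely small inorganic deposits, but fish eaters take in methylmercury, which it does not develop. Ablation measures whatever mercury remains in the section, in any form, and so can succeed despite its poorer detection limit.

Apply both techniques to neighboring sections from each animal, with a known positive in every staining batch. Collect silver-107 and bismuth-209 alongside mercury-201, since these metals also produce grains. Judge coded maps against blanks and nearby tissue, accepting only signal that follows anatomy.

Count animals positive by both techniques, by each alone and by neither. The share of misleading negative stains is the map-only count divided by all unstained animals, reported with a binomial interval. Rates from human brainstem cannot supply this figure for otters.

Base mercury detection on the mercury maps, and list stain-only animals separately as having probable trace deposits of unidentified metal. To investigate grains, restain after potassium cyanide pretreatment under cyanide safety rules. Disappearance supports silver, whereas survival indicates mercury or bismuth.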